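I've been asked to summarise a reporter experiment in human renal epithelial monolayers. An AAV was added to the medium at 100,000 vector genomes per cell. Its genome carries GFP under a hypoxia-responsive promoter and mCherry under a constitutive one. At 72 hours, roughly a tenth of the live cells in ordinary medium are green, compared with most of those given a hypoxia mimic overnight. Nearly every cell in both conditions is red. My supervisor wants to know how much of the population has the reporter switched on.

A cell can only show an AAV reporter if the capsid has delivered it, and capsids differ enormously in cultured human kidney cells. AAV2 and AAV9 tend to leave most of them unlabelled, whereas AAV6 can reach the large majority. If sparse green were my only information, I would compare serotypes, beginning with AAV6, before interpreting the dark cells.

Here, though, nearly all the cells express mCherry from the same genome. They have received the vector and had time to express it. Poor delivery cannot account for the small green fraction in ordinary medium, and a capsid screen would have nothing to fix. The response to the mimic also shows that the GFP cassette works.

I'll do the normal analysis. I'll gate live single cells, set thresholds with untransduced cells and compensate with single-colour controls. For each well, I'll divide the number of double-positive cells by the number of red cells, then summarise across replicates by condition. The straightforward reading stands: the reporter is off in most cells at baseline and switches on with treatment.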